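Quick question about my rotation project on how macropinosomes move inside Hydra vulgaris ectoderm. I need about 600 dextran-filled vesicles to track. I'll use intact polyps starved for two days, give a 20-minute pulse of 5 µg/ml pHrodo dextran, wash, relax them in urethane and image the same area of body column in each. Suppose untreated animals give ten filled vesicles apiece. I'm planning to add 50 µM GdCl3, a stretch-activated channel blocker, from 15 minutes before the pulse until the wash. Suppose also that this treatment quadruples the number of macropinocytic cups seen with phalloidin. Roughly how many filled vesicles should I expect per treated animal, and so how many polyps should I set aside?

It helps to start with what phalloidin shows you. It marks the actin cups present at the instant of fixation. What you need is the number of cups that close around dextran during the pulse and become visible vesicles. Multiplying ten by four, and so setting aside fifteen polyps, assumes that those two counts rise together.

The number of cups in a snapshot depends on both how often they form and how long each lasts. If four times as many form and they close normally, you could get forty vesicles. If each instead lingers four times as long, you see the same increase in cups with no extra vesicles. If many stall or collapse, you could even get fewer. This matters here because gadolinium blocks calcium-permeable channels rather broadly and also binds membrane lipids, while closing a cup requires coordinated actin remodelling and membrane fusion. The drug is present throughout the pulse, exactly when closure must happen. Cups that finish after the wash will mostly take in unlabelled medium.

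Some other worries matter less. Gadolinium can precipitate in certain media, but the change in cups shows that it is active. Starvation, urethane and the imaged area are the same as for your untreated count, so they are already built into the ten. The pHrodo signal depends on acidification, which is also included in that baseline, although the drug's effect on it is unknown.

The only yield you can support is therefore ten per animal, and 600 divided by ten is sixty. Your real subject is how vesicles move, and disturbing calcium entry might alter that movement. You would be accepting that risk for a saving that the cup count cannot promise.

Expect roughly ten filled vesicles per treated animal for planning purposes, rather than forty. That estimate is uncertain, and the yield could fall on either side, but I am confident that the cup count does not justify using fewer animals. Set aside about sixty polyps and leave out the GdCl3, since untreated animals should supply your 600 vesicles.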